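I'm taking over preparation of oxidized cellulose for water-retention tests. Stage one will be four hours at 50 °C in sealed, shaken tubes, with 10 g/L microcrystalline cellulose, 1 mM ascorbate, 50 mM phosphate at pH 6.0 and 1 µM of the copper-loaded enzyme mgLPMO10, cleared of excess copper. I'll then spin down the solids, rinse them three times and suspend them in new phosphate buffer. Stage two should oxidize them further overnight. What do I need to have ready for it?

Most people would reach for enzyme and ascorbate together, just as at the start. Is there any reason for me to do otherwise?

That pairing is a poor choice when mgLPMO10 stalls under my stage-one conditions and stays in the same liquid. There, active enzyme is gone but reducing power persists, so protein alone restores production and an additional 1 mM ascorbate lowers the return.

My solids, though, will have been through three rinses. The leftover reductant will leave with the supernatant and washes, and phosphate buffer supplies none. This enzyme needs its copper reduced before it can cut cellulose. Whatever brings stage one to a halt, stage two is effectively a new reaction and needs the full recipe.

So I'll thaw enough mgLPMO10 for both stages and make up ascorbate that afternoon. I'll bring the rinsed solids back to their original volume with 1 µM enzyme and 1 mM ascorbate, cap the tubes, and shake them overnight at 50 °C.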